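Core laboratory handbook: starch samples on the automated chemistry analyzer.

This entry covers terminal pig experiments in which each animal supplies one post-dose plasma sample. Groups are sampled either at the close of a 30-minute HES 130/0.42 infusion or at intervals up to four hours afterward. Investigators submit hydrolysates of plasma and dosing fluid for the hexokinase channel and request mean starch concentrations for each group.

Most operators would calibrate on dosing fluid and trust the earliest group. However, hexokinase misses substituted glucose, and most of the rise in substitution precedes that group's sampling.

1. Report every group by o-toluidine against dosing-fluid standards, because it counts substituted units too.
2. Verify agreement only with immediately processed, ice-cold plasma spikes, because their starch is unchanged.
3. Expect results roughly 15–30% above hexokinase, earliest group included. Do not rescale, because the gap is real.
4. Measure the gap in each batch, because that range is thinly supported.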